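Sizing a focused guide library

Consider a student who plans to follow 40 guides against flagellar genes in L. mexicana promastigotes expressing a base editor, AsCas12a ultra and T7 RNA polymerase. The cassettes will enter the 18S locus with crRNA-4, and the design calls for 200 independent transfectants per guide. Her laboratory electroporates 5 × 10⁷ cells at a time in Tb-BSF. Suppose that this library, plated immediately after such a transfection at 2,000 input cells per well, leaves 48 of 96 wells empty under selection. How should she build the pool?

The choice of protocol becomes important when a library demands millions of founders. For Cas12a-assisted integration at 18S in L. mexicana, the Lonza Basic Parasite kit protocol is about twenty times as productive per cell as Tb-BSF. With 10⁸ cells in a 120 µL kit cuvette and program X-001 on a Nucleofector 2b, it can yield around a million transfectants. Repeating Tb-BSF transfections to match that wastes cells and time. Whether the student faces this difficulty is a matter of arithmetic.

First, calculate the requirement. Forty guides at 200 transfectants each call for 8,000 independent transfectants.

Second, convert the plate reading into an efficiency. Transfectants fall into wells at random, so the mean number per well is −ln(fraction of empty wells). Here, −ln(0.5) is 0.69. Dividing by 2,000 input cells gives about 3.5 × 10⁻⁴ transfectants per cell.

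Third, calculate the yield. Multiplying that efficiency by 5 × 10⁷ cells gives about 17,000 transfectants, or roughly 430 per guide.

Fourth, compare the two numbers. A single routine transfection supplies more than twice the requirement, and the estimate comes from the very library and cells she will use. The kit would buy coverage that her design does not need. The reason for its higher yield, which remains an open question, has no bearing on this decision.

Fifth, repeat the conditions behind the estimate. She should linearize the pooled donor, combine it with the T7-driven crRNA-4 template in the same amounts as before, and electroporate 5 × 10⁷ cells with the same cuvette, volume and program. She should keep crRNA-4, because even an adjacent guide can be far less effective.

Finally, select the whole transfected population and carry enough cells through each passage to preserve coverage. Sequencing a starting sample provides the baseline for later guide counts. She should build the pool with one ordinary Tb-BSF transfection.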